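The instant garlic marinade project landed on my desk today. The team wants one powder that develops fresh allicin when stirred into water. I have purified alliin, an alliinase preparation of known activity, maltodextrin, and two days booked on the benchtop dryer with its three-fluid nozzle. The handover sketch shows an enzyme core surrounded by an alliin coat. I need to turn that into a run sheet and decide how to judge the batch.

The sketch needs reversing: I will send alliin down the inner channel and alliinase down the outer. An enzyme core looks protective, but alliinase survives mild drying in maltodextrin almost intact anyway. What I really have to prevent is conversion during the second or so that the droplet is wet, because unstable allicin made then is unlikely to reach the cook. Following the sketch could forfeit over a fifth of my yield.

I can reason through this with Pe = κ/(8D), where κ is the shrinkage rate of the squared droplet diameter and D is the diffusion coefficient. Bulky enzyme has high Pe and collects at the surface, which hardens first. Alliin has low Pe and spreads inward. Enzyme in the core would be waiting for it in the last place to dry. That mechanism is inferred, and the evidence covers only one carrier and dryer, so I will use my second day to check the opposite arrangement.

My run sheet is as follows.

1. I will make both feeds with 3% maltodextrin, using alliin at 2% of carrier mass and enzyme at a tenth of the alliin mass, adjusted for activity.
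2. I will pump each at 2.5 mL/min, with the inlet at 120 °C and the outlet no higher than 50 °C.
3. I will also dry each ingredient alone and blend those powders to the same loadings.
4. I will dissolve the batch and the blend, leave them an hour, and measure allicin. The batch passes if it matches the blend. Neither should exceed 0.46 mg per mg of alliin.
5. If it falls short, I will add fresh enzyme to the solution. More allicin means I lacked active enzyme. No change means alliin was already lost, sending me back to the connections and moisture exposure.
6. I will seal the powder with desiccant immediately, since damp air also triggers conversion.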